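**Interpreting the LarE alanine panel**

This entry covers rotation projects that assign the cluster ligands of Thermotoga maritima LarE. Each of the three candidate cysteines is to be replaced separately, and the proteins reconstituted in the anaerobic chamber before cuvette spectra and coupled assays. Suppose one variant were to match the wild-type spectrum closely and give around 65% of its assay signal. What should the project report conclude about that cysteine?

Reporting "not a ligand" would be a mistake, because replacing a true LarE ligand gives just this result after reconstitution. Complete these steps first.

1. Purify fresh variant and wild type aerobically, and immediately compare A410/A280 at 100 μM. Single ligand variants show about half the normal ratio at this stage. Match air exposure, since wild type also fades.
2. Reconstitute both anoxically with DTT, excess iron and a sulfur source, then desalt and rescan. Parallel handling shows whether the difference disappears.
3. Keep them anoxic and assay with wild-type dilutions and a no-enzyme blank. The assay is nonlinear, so 65% signal need not mean 65% activity.
4. If activity is clear, test the pairwise doubles and triple, because the early spectral defect alone does not prove ligation. Expect much less activity from doubles and almost none from the triple.
5. Check the triple's folding to exclude structural collapse, and reconstitute it to measure absorbance without the three cysteines.

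Base the assignment on the full series, and list the triple as the candidate negative control.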